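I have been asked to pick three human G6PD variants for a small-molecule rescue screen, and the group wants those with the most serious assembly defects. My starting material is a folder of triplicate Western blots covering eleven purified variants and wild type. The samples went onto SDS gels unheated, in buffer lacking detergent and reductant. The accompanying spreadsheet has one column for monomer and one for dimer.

My shortlist depends on what that dimer column contains. Healthy G6PD runs as about 70% monomer under these conditions, while severe variants with poor structural NADP+ binding can survive as a slow, defective dimer. Choosing the lanes with least dimer could exclude the very proteins we want to rescue.

So I need the images. I will box monomer and the top, middle and bottom dimer bands individually, subtract background, and divide each by their combined signal. After one-way ANOVA with Dunnett's test against wild type, my candidates will be those that gain top dimer and lose monomer. Their order is tentative, and normal-looking variants may still be impaired.

Labs have not all seen the same behavior, so before ordering compounds I will check the candidates for low activity and missing tetramer by size exclusion. The mobility shift should also disappear after full denaturation. For the screen itself, I will define rescue by recovered activity, because extra dimer alone could mean more of the defective form.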